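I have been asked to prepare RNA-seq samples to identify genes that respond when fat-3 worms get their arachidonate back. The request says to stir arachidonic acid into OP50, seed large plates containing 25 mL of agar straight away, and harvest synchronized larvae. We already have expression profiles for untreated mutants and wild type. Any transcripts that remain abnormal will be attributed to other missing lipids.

That interpretation assumes the supplement gets in. Fed this way, free arachidonic acid can fail where its methyl ester works, so I could mislabel responsive genes as independent of arachidonate. I will order methyl arachidonate. For 50 µM over 25 mL of agar, I need 12.5 µL of 100 mM ethanol stock, mixed into the bacteria just before seeding, with equal ethanol for controls. The ester's advantage in dauer rescue may not carry over to expression, so I will check arachidonate levels in washed larvae before we pay for sequencing.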